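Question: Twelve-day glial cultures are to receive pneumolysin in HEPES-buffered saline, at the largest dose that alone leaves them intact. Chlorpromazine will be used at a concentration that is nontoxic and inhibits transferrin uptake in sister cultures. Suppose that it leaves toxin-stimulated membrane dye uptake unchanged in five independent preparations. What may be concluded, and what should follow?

Model answer: The decisive group is the only one whose integrity is unchecked. Separately tolerable treatments can be injurious together, and signal associated with injury can offset signal lost through inhibition. Replication merely repeats that bias.

Chlorpromazine and pneumolysin interact in glia: inhibition is seen at low toxin doses, but gives way to increased cytotoxicity at higher ones. Leakage and repair-associated uptake are plausible, unproven explanations. Unchanged fluorescence could therefore be mistaken for clathrin independence.

One may conclude only that the drug did not reduce uptake at the dose tested. Next, permeabilization should be measured during uptake, as propidium iodide-positive cells divided by all cells, under the combination as well as vehicle and each agent. The test should then be repeated at several lower toxin doses. Failed inhibition becomes informative only where stimulation persists, permeabilization is below about 5%, and chlorpromazine causes no additional damage.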